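Fluorescent DNase I is supposed to map unpolymerized actin in the tips of growing neurons. From my reading, it also marks mitochondria and filament ends, which probably inflates the center and hides some enrichment at the edge. The extra signal is estimated in sister cells with their soluble actin washed out.

I also read about using total sulfur to optimize thiol grafting onto chitosan films on gold. At high concentrations, sulfur climbs while the film thins, probably because thiol displaces it and takes its place on the metal. Maximizing sulfur selects a damaged coating.

In each, an unwanted contribution varies along the very comparison being made.

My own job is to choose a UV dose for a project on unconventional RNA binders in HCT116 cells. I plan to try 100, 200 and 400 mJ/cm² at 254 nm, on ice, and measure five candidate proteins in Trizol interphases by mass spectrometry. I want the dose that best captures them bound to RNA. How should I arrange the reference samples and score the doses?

I would be adjusting a treatment while watching a total. If the treatment also raises something else within that total, a fixed baseline will make the rise look like success. Free protein is my equivalent of stained mitochondria or sulfur on metal, and its recovery at the interphase is known to increase with UV. Scoring against a separate unirradiated extraction could reward a dose for collecting more unbound protein, and make all five candidates look real.

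That also means I can't borrow the microscopists' separate sister sample. My background depends on what else is in the tube, so the reference has to be in there too.

For each dose, I'll pool heavy-labeled irradiated cells 1:1 with light unirradiated cells before extraction. I'll score abundance together with the bound-to-free ratio, (heavy − light)/(2 × light), requiring a ratio above 3 for comparisons. At the chosen dose, I'll blot equal aliquots with and without RNase, and accept as binders only those that digestion shifts back to their normal mass.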